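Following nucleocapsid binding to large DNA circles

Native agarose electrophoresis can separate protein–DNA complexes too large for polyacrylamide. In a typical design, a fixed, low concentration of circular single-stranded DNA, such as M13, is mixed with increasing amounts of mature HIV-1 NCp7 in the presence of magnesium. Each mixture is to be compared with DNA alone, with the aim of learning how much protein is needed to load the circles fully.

Look ahead of the free DNA, and score the faster band as the complex. NCp7 condenses individual circles, raising their mobility until there is roughly one protein for every 8–10 nucleotides. The customary search for retarded bands therefore overlooks the binding.

Material that trails or stays in the well comes from a slower process, the clumping of compact particles, and is recorded separately. Excess protein, low salt, scarce magnesium and linear strands all encourage it. When lanes smear, hold the ratio at one protein per 10 nucleotides and repeat with both components more dilute.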